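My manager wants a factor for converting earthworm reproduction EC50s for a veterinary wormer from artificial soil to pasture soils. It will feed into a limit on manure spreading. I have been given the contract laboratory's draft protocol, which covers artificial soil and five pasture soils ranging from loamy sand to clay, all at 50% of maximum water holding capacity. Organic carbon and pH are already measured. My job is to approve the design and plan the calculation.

I should have the laboratory bring every soil to the same matric potential, about −40 hPa (pF 1.6), before generating any EC50s. Half capacity is within the 40–60% that suits artificial soil, yet a fine soil can be near −1,600 hPa even at 60%. Such dryness can suppress breeding and distort the dose response. Dividing by controls would not remove an interaction between drought and drug, so the error would pass into our spreading limit.

I will request retention curves from triplicates at vessel density, spanning pF 0 to at least 2.5. The artificial soil at 55% defines the exact target. Each soil's volumetric content there, multiplied by water density/dry bulk density, gives its gravimetric setting. I will explicitly authorize the likely 65–80% of capacity, with dosing before final wetting and a moisture check two days later.

Because few soils underpin this target, I will inspect control reproduction before calculating each ratio of pasture EC50 to artificial EC50. Severalfold differences may remain, so I will plot the ratios against organic carbon and pH before accepting a single factor.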